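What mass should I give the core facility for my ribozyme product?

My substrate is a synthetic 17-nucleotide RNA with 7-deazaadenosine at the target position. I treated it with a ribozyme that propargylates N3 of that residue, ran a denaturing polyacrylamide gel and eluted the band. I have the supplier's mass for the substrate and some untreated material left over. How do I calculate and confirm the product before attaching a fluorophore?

Add 38.02 Da to the monoisotopic mass of your substrate. The normal calculation for a single propargyl group is the right one here.

You would need a different number if the target were ordinary adenosine. There, N3 propargylation leads to ring opening and loss of a formyl group during gel purification, so a crude product at +38 Da ends up at +28 Da. Your target is 7-deazaadenosine, whose propargyl adduct stays at +38 Da, so the gel calls for no correction.

I would proceed as follows.

1. Check the starting figure. It should describe the strand you actually ordered, including the deaza residue and any terminal phosphate. A 7-deazaadenosine strand is about 1 Da lighter than its adenosine counterpart, which matters if you recalculate it with a tool that knows only the standard bases.

2. Keep the mass convention consistent. Suppliers often quote average masses, in which case the increment is 38.05 Da. Tell the facility which convention you used.

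3. Desalt the eluted RNA and submit your untreated material alongside it. Good desalting matters because replacing a proton with potassium also adds about 38 Da.

4. Compare the deconvoluted spectra. A peak 38 Da above the substrate in the treated sample, absent from the control, is your expected product. Any signal at the original mass is unreacted strand, which a preparative gel may not separate from so small a modification.

5. Verify the handle. Run a small copper-catalysed click reaction with biotin azide on both treated and untreated RNA, and load them on an analytical gel. Only the treated sample should give a slower band. This also distinguishes a real alkyne from a salt adduct.

If you see the +38 Da peak and the gel shift, accept the product and go ahead with your fluorophore azide.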